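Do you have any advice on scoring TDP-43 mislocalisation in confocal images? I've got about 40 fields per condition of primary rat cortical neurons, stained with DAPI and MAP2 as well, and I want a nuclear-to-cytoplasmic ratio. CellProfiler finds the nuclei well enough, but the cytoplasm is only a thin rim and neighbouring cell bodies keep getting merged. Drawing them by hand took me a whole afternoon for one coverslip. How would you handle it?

I'd stop trying to outline whole cells and measure a narrow ring around each nucleus. The ratio only needs a representative sample of cytoplasm, and your nuclear segmentation already works.

1. Use a single plane through the middle of the nuclei, since maximum projections mix cytoplasmic and nuclear signal. Correct for background using cell-free areas, and check that nuclear TDP-43 isn't saturated.
2. Keep your DAPI segmentation, then use FilterObjects to retain MAP2-positive cells and remove condensed, dying nuclei. Record how many you exclude per condition.
3. Shrink each nucleus by about 0.5 µm with ExpandOrShrinkObjects for the nuclear measurement.
4. Run IdentifySecondaryObjects twice on the original nuclei with Distance-N, expanding by about 0.4 and 1.4 µm, converted to pixels. Subtract the smaller from the larger with IdentifyTertiaryObjects. The gap limits nuclear spillover, and neighbouring rings won't merge.
5. Threshold MAP2 and apply it with MaskObjects so that the ring contains only neuronal cytoplasm. Drop cells with fewer than about 30 pixels left.
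6. Measure mean TDP-43 intensity in both compartments and divide nuclear by cytoplasmic for each cell. Export the separate values too, to distinguish nuclear loss from cytoplasmic gain.

Tune this on a few fields from each condition, inspect the overlays, then fix the settings for the whole batch. Your hand-drawn coverslip makes a good validation set. Absolute ratios may differ, but the cells should rank similarly.

If too little ring survives, narrow the gap or reimage at 60x with pixels around 0.1 µm. If you need whole somata, for example to count aggregates, try Cellpose with MAP2 and DAPI, which usually separates touching cells well.

For statistics, take the median log ratio per coverslip and treat independent cultures as your n.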